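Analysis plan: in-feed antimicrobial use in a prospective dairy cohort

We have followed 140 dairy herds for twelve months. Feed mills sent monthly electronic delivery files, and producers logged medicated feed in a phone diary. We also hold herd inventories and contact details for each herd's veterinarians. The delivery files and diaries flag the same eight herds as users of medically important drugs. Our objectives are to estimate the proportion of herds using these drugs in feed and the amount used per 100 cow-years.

We will treat eight herds as a minimum until veterinary records have been checked. Premixes sold directly by veterinarians never enter mill files, and producers may leave them out of a diary, perhaps because a brief outbreak treatment does not seem like medicated feed. The sources can therefore agree while both miss something like half the users. Evidence for that size is thin, so we will measure the gap and apply no correction factor.

1. We will obtain prescriptions and sales records from every practice serving each herd, including handwritten prescriptions and earlier ones still valid. This step has priority. We will also ask producers specifically about outbreaks and veterinarian-supplied products added to feed or milk.

2. Each prescription will be linked to a mill delivery, a veterinary sale or no purchase. None will be classed as unfilled before practice sales are searched.

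3. Deliveries will be traced back to prescriptions, since some may have none. A purchase or reported use in any source will qualify a herd. Unfilled prescriptions will be listed separately.

4. Grams of drug will equal kilograms of feed × mg/kg ÷ 1000. Missing feed quantities will equal animals × treatment days × daily intake. Default intakes will be 2% of body weight for total dry matter, 2 kg for calf feed, and 15 g of milk replacer powder per kilogram of body weight. Amounts will be prorated to the twelve months, divided by cow-years and multiplied by 100.

5. We will verify that durations describe treatment and not prescription validity, and whether animal numbers mean those present or those raised annually. Producers will be asked for missing numbers.

6. Agreement between sources will be assessed with Lin's concordance coefficient and Bland–Altman plots, separately for medically important drugs because ionophores dominate totals.

The report will state that purchases do not prove administration.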